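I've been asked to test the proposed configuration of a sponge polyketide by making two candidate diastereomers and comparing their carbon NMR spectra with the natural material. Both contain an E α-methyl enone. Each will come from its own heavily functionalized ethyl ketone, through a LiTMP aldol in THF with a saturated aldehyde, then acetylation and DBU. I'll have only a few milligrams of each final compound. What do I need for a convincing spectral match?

Both candidates must really be E, or I could mistake shifts caused by alkene geometry for a wrong stereocentre. I can't leave that to DBU. For ketones like these, an enolate formed above −30 °C ends up as roughly 3:1 E/Z, a loose figure given the scant precedent. Stopping at −50 °C gives excellent E selectivity.

So I'll add 2 equivalents of base at −78 °C, wait 30 minutes, allow 20 minutes at −50 °C by internal probe, and recool to −78 °C for the aldehyde.

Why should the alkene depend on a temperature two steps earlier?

The cause isn't known. Nor has recooling or adding DBU been shown to undo overwarming, so I'll rely on prevention.

Each ketone is new, so each gets a small cold run and a twin warmed above −30 °C, compared by crude NMR after elimination. Extra Z in the twin makes the cold schedule compulsory. I'll compare spectra with the natural sample only after confirming E geometry in both candidates.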